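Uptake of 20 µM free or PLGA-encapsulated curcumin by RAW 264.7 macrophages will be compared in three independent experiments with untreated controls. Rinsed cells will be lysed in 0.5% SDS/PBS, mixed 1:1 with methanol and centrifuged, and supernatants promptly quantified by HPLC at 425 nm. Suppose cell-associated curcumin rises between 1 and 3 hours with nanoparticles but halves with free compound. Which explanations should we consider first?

HPLC at 425 nm measures the intact curcumin present at harvest, which reflects entry minus efflux and chemical loss. A halving therefore requires net loss of the parent compound, and slower uptake alone would not explain it.

Free curcumin enters membranes quickly but is unstable at physiological pH and 37 °C. It oxidises within tens of minutes in simple buffer and over hours when serum protects it. As the medium is depleted, cellular curcumin can diffuse back out. Cells also reduce it to products that barely absorb at 425 nm, and any conjugates would leave the parent peak. These processes are readily large enough to halve the signal in two hours. Curcumin inside PLGA is shielded from water and enzymes, so it can accumulate as particles are ingested or adhere.

Cell loss is another possibility, but about half the cells would have to detach between the time points. That is unlikely at this dose and duration, and lysate protein would reveal it. Incomplete extraction is also plausible because aqueous methanol does not dissolve PLGA, but it would understate the nanoparticle signal without explaining the fall with free compound.

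Degradation and metabolism of free curcumin, set against protection and continued delivery by the particles, should be considered first. The pattern alone would not demonstrate faster nanoparticle uptake or escape from efflux pumps. Measuring intact curcumin at 0, 1 and 3 hours in medium with and without cells, for both formulations, would help separate spontaneous decay from cell-dependent loss.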